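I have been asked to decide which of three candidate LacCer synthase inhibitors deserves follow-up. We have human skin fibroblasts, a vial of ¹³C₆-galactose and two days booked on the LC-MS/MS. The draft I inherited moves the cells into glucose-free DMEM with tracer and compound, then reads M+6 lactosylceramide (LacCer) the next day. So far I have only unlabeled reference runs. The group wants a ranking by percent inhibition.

My ranking needs a strong vehicle signal, so the medium has to change first. Omitting glucose ought to spare the tracer from dilution, yet both glucose-free and low-glucose DMEM reportedly give much poorer labeling. Fibroblasts probably need glucose to keep making lipid. I'll use regular growth medium with 25 mM glucose and 2.5 mM tracer, skip starvation, and harvest at 8, 24 and 36 hours.

The readout needs changing too. Cells epimerize labeled UDP-galactose to UDP-glucose, so I expect over 70% of labeled LacCer and GM3 at M+12. I'll acquire M+6 and M+12 for both, and M+6, M+12 and M+18 for Gb3.

Because LacCer feeds the other two lipids, I'll sum all these species, normalized to internal standards and protein. At matched times, percent inhibition is 100 × (1 − treated sum/vehicle sum). I'll rank the compounds only if the vehicle sum rises with time.

The evidence on medium is thin. If anyone still wants less glucose, I'll first compare 0, 5 and 25 mM for 24 hours at constant tracer, checking labeled amount and labeled fraction.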